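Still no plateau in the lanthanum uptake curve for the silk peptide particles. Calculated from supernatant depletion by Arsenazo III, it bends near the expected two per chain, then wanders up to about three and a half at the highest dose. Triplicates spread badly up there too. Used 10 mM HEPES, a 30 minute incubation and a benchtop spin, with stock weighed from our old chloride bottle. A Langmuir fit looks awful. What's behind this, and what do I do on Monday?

Most likely your particles do saturate near two, and the tail is error in the depletion measurement. At high dose you subtract two large numbers, so at 20 La added per chain, for example, a 5% error is about one La per chain. Arsenazo III adds to this because it is pH sensitive and has a short linear range.

The old bottle could supply the upward drift. Lanthanum chloride takes up water, and against independent standards, metal you never added looks bound. If your standards came from the same stock, it rescales the whole curve instead. Next comes lanthanum carbonate or hydroxide precipitation, especially at pH 7.5 or above. Real weak binding is possible, but wouldn't alone explain the scatter.

On Monday, I'd run one dose at the bend and two above it, in triplicate.

- Standardise the stock by ICP or by EDTA titration with xylenol orange near pH 5.5, and check which hydrate you used in the calculation.
- Take particle-free controls through every dose, sampling before and after spinning. A loss on spinning means precipitation, so move to fresh MES near pH 6, bearing in mind that affinity may change. Low readings in both point to the stock, assay or tube walls.
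- Check the final pH, since binding can release enough protons to shift 10 mM HEPES.
- Dilute supernatants into the middle of the calibration range with buffered dye in excess. Spike one with known lanthanum, as poor recovery reveals interference from leftover peptide. If a harder spin changes the reading, use that throughout.
- Extract the pellets with dilute nitric acid and measure lanthanum directly, at matched assay pH or by ICP. Weigh them wet to correct for trapped supernatant.

If the pellets level off near two, use those values, or raise the particle concentration until at least 20% of the metal is depleted. If they also climb and the controls are clean, add a second, weaker class of sites. Either way, fit against free lanthanum, because using the added concentration can itself ruin a Langmuir fit.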